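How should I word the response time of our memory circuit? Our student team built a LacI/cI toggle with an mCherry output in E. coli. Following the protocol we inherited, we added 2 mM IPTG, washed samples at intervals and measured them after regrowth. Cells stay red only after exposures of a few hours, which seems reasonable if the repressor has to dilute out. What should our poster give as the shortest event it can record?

For now, write "a few hours at 2 mM IPTG; higher doses may record much shorter pulses." You haven't shown that dilution sets the limit. Enough IPTG for a long induction can be far too little for a quick one, and at 10 mM this kind of toggle can latch in about half an hour. That figure has limited support, so test your own construct.

Set up tubes at 2, 5, 10 and 20 mM, and sample each at 15, 30 and 60 minutes plus your working time. Don't give up if 5 mM fails, and watch for impaired growth. Wash twice, regrow for several doublings, and count cells redder than your uninduced control. Include a version without cI feedback, which should lose its color if washout and regrowth were sufficient.

Choose a target fraction and find the earliest time that meets it at each dose. Raise the dose until it stops helping or turns toxic, narrow the timing, and check how long the state holds. Then print time, dose, percentage on and hours since washout together.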